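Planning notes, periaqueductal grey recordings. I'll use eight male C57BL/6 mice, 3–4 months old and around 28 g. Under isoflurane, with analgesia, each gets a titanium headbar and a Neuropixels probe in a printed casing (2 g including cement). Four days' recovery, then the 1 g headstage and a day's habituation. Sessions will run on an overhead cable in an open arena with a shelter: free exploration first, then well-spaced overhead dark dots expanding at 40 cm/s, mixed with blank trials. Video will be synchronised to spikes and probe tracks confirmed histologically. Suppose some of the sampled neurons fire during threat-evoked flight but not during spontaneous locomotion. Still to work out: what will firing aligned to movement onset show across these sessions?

The head load totals 3 g, about 11% of body mass, with the cable supported overhead. This could slow the mice somewhat, but it would have to suppress flight to remove the contrast. Adult mice generally run well with such loads, and four days of recovery plus habituation should suffice.

Responsiveness to the dots could run out with repetition. However, spaced presentations and an available shelter favour escape, and even roughly five to ten flights per mouse would reveal strong responses. A neuron rising from roughly 5 to 30 spikes per second gives about 15 spikes in half a second, against two or three at baseline. Habituation should mainly reduce the number of usable late trials.

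Timing is also adequate. Ordinary video locates movement onset to roughly 15 to 30 milliseconds, whereas flight lasts around a second, so alignment will barely blur the response.

Onset-aligned firing should therefore show the supposed neurons increasing their rate around the start of threat-evoked flight, possibly just before it, while staying near baseline at spontaneous movement onsets, including those in blank trials. Flights and spontaneous bouts should be averaged separately, and later sessions will probably contribute fewer escapes.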